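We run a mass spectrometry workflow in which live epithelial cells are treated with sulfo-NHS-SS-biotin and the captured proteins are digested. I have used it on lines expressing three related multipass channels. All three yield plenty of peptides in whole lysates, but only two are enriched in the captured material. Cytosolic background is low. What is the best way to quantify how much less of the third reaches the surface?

Those intensities cannot yet give you that number. Capture depends on reactive extracellular amines, whichever instrument reads the eluate. Close relatives can differ sharply: surface-targeted mouse TMC1 labels poorly, whereas mouse TMC2 labels well.

Examine a predicted structure of each expressed construct, ignoring outer lysines that are buried, pressed against the membrane or in salt bridges. Then ask whether a version known to reach the surface is captured well above an ER-retained version. Each channel needs its own validation.

Where that fails, compare all three by confocal microscopy. Coexpress mCherry fusions with EGFP-CAAX, include targeted and retained controls, and pick cells blind under constant settings. Calculate a thresholded Manders coefficient by dividing marker intensity where both signals pass threshold by total above-threshold marker intensity. Compare transfection means, interpreting only large gaps because fine ranking is unvalidated.

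Finally, blot isolated plasma membranes, normalize to Na/K-ATPase, and assess contamination with an ER marker and the retained control. If both approaches place the third channel at the surface, its poor capture should not overrule them.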